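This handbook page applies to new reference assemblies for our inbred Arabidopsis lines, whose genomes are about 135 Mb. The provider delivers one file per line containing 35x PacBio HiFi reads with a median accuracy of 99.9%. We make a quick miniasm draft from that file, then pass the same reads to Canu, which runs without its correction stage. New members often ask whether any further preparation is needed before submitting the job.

1. Submit the delivered reads with Canu's -pacbio-hifi option as usual. HiFi reads are already accurate consensus sequences, and this mode omits the correction stage by design.
2. Keep using the same file for both assemblers. Reuse becomes risky when noisy reads pass through CONSENT in place of Canu's own correction, which can leave a short, shattered assembly. These reads are neither noisy nor CONSENT-corrected.
3. Record contiguity, base accuracy and total length against the expected 135 Mb, because every reference needs routine quality control. Then proceed to annotation.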